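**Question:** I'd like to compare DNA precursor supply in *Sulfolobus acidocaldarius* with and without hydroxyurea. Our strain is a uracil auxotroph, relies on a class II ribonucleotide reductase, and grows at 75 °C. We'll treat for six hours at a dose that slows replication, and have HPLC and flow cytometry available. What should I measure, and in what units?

**Best answer:** You're asking about a tap by looking at the water level, while partly plugging the drain. The level can rise with the tap untouched. And if some containers break, the average level can drop although the others are fuller.

Your reductase should stay on as replication drains fewer dNTPs. Any killed cells, however, would add biomass without nucleotides, making supply look restricted. A rise in NTPs would give the same impression in dNTP/NTP ratios.

I'd therefore suspect accumulation. In the related *S. solfataricus*, hydroxyurea can lift dATP, dGTP and dTTP two- to threefold against total NTPs, probably through reduced consumption, while dCTP slips by up to half. Other labs' results are mixed, and your species needs its own check.

Try several doses and times, including the weakest that slows replication. Filter equal cell numbers into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and quantify all eight dNTPs and NTPs. Use the cytometer for intact cell counts and DNA content. Report absolute amounts, and normalize to summed NTPs only if these stay proportional to intact cells. Failing that, your unit is amount per intact cell.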